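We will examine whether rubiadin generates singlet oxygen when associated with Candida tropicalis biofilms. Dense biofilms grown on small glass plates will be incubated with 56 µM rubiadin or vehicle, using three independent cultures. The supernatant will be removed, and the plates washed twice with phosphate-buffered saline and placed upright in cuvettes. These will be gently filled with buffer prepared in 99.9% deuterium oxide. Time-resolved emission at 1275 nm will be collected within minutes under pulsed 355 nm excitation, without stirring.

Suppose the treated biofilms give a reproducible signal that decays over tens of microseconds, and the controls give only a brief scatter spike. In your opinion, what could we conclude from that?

Emission at 1275 nm decaying over tens of microseconds fits singlet oxygen phosphorescence, whose lifetime approaches roughly 65 µs in heavy water and is shortened by biological quenchers. The vehicle controls exclude scatter and endogenous pigments as its source, and washing removes free rubiadin. Could the heavy water damage or strip the biofilm? It slows yeast growth over hours, but a few minutes in gently added, unstirred buffer should leave a dense biofilm in place. Controls share that exposure, and losing material would weaken the signal rather than create it. We could therefore conclude that rubiadin retained by the biofilms generates singlet oxygen on illumination under these conditions.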